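Dear student,

When does a number stop applying to the substance it was measured on? Chemists strip sulfur from sediment extracts with copper, and fine copper powder destroys certain pesticides. Yet losses predicted from powder are far too high for coarse, well-rinsed granules in solvent, probably because granules expose less surface. The expectation carries the physical form of the original material with it, even when the chemistry on paper is identical. Now to your project.

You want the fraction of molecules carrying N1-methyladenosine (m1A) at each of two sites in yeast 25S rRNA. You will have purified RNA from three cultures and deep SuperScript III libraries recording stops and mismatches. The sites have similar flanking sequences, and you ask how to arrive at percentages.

Any conversion borrowed from a short oligonucleotide, or from the other site, assumes that the target behaves like its source. Where the source responds more strongly, you will expect too much response. The oligonucleotide is your powder, and native rRNA your granules. Short templates stop the enzyme efficiently, but at a native site it can pass m1A and insert the correct base, probably owing to RNA structure. You would count those molecules as unmethylated.

Similar flanks do not make m1A equally detectable, so please don't rank the sites by signal. Calculate s = a + (1 − a)m from the arrest rate a and mismatch fraction m, correct for knockout background, and treat it as a minimum, assuming equal recovery of stopped and read-through cDNAs. For percentages, isolate a fragment containing each site from the sequenced preparation and run nucleoside LC-MS with an isotope-labelled standard. Multiply m1A/A by the fragment's number of adenosines, and allow roughly 10% error.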